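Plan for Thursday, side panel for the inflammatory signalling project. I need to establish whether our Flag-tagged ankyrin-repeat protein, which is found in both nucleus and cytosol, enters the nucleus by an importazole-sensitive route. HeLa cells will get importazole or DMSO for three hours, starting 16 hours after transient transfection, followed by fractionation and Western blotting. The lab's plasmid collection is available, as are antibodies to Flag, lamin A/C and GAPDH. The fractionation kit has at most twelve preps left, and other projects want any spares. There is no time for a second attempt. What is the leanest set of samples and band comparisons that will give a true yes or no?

The treated and control cells share sixteen hours of expression and differ for only three. Importazole slows new entry but does not remove protein already in the nucleus. Unless that pool exchanges or turns over quickly, both nuclear lanes will be dominated by protein imported before the drug arrived, and could match even with import fully blocked. Replicates would simply repeat that false negative.

A sample harvested at drug addition reveals the inherited pool, but the gain between sixteen and nineteen hours may be too small for a Western to resolve. Starting at about eight hours, while expression is climbing steeply, gives fainter bands but makes new import a much larger share of them.

An unchanged band could also mean that the drug failed. A known importin-β cargo tests this, and costs no extra preps if it is cotransfected, Flag-tagged and distinguishable by size. It should be too large to diffuse readily through the pore. This matters because ankyrin repeats can enter without importins, making a real negative plausible.

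Cytosolic carryover and unequal nuclear recovery are already covered by GAPDH and lamin A/C. Reduced expression could mimic inhibition, but would lower both fractions, whereas an import block shifts the balance towards the cytosol. None of these requires another sample.

Use three preps, all cotransfected with a large, size-distinct Flag-tagged importin-β cargo: one harvested at eight hours, and two after three further hours with DMSO or importazole. Blot both fractions, normalising to lamin and GAPDH. Reduced nuclear gain with a lower nuclear-to-cytosolic ratio means yes. Undiminished gain while the control cargo is blocked means no. A clear answer is likely, though anything else cannot count as no.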